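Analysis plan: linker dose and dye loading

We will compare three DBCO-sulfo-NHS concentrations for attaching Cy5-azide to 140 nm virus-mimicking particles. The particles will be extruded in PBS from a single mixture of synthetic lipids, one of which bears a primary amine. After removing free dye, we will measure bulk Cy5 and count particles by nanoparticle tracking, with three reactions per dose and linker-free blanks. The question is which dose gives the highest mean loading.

Loading is conventionally calculated as total dye over total particles, a ratio that misleads when a second kind of particle captures the label. This happens in Gag virus-like particle preparations from cultured human cells, where amine-directed click labelling sends most of the dye to a minority of co-purified extracellular vesicles. Our particles come from one synthetic lipid mixture and contain no cell-derived material. The particles counted are therefore the intended carriers, and the conventional ratio answers our question.

For each reaction, we will convert fluorescence to Cy5 concentration using a standard curve and subtract the linker-free blank. We will express the result as molecules per millilitre and divide by the particles per millilitre measured after clean-up. Each independent reaction will contribute one value.

The results will be plotted against linker concentration, showing the three values, their mean and their standard deviation at each dose. We will report them as mean dyes per liposome and select the dose with the highest mean.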